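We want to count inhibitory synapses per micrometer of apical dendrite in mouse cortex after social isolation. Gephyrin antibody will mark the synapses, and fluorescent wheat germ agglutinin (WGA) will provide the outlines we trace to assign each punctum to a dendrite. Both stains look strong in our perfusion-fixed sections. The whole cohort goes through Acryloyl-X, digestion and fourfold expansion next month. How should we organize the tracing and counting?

Secure the outlines first, because every assignment and length depends on them. Acryloyl-X generally keeps antibodies but holds lysine-poor WGA weakly, however strong the initial stain. You could end up with puncta and no traceable dendrites.

Switch to biotinylated WGA, followed by acrylamide-modified streptavidin, which copies the pattern into the gel as it polymerizes. Keep Acryloyl-X for the antibody. After digesting and washing, develop with biotin-coupled fluorophore and expand.

Experience elsewhere is inconsistent, so verify traceability on spare tissue against direct-label and no-WGA controls. Then count along major dendrites only, dividing lengths by the expansion factor.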